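**Interpreting a tie with the control**

A hasty reader, finding that weathered rock yields less extractable material than freshly crushed rock, would conclude that no new minerals formed. But crushing probably creates easily dissolved surfaces that leaching later removes. The starting sample is too high a baseline, and subtracting it can erase real products.

Likewise, when neuroscientists tag pain-activated neurons in mice, a control saline injection activates cells through handling and the needle itself. Tagging too soon blurs the contrast, so they wait about five hours for that response to fade.

In both cases, the reference generates the very signal being sought.

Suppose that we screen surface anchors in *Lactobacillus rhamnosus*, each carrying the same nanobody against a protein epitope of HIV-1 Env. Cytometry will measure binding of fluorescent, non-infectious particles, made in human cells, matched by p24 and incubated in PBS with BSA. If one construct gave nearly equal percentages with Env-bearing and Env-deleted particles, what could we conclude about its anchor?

We could conclude only that its signal did not clearly exceed the control's. Equal readings can have different sources. Like fresh rock, Env-deleted particles bring a background that the test material does not fully share, so a useful anchor might be discarded.

They stick to these lactobacilli more readily than Env-bearing particles do unaided, probably through producer-cell glycoproteins that bacterial lectins recognise. As with the needle response, the aim is to quiet the unwanted signal, but here that takes competition instead of delay.

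1. Supplement PBS and 2% BSA with 50 mM methyl-α-D-mannopyranoside in both sample and control tubes.
2. Test both particles on the construct and an empty-vector strain, initially with and without sugar.
3. Look for Env-deleted binding to fall severalfold while true capture holds.
4. Judge the anchor by its excess over empty vector, using Env-bearing particles.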